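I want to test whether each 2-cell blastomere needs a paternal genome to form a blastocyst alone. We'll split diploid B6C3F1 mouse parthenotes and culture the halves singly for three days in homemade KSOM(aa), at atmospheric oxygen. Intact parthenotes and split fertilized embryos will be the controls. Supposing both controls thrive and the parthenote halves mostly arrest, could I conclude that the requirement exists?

Each control shares just one manipulation with your test group. Such a design can reveal that a combination fails, but not whether the failure is intrinsic or depends on the surroundings, because a setting adequate for each manipulation may be inadequate for both. With only one medium, you could mistake a culture limitation for a need for paternal genes.

So no, you couldn't. Split mouse parthenotes can largely fail in KSOM(aa) while both those controls develop, yet form blastocysts in commercial single-step human IVF media. The evidence is from one laboratory, and the reason is unknown.

Compare SAGE 1-Step and Global alongside your KSOM(aa), with about 25 split parthenotes each from shared activations. Twin blastocysts in any medium would rule out an absolute requirement. Choose the medium and final sample size from those parthenote pairs' own yields.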